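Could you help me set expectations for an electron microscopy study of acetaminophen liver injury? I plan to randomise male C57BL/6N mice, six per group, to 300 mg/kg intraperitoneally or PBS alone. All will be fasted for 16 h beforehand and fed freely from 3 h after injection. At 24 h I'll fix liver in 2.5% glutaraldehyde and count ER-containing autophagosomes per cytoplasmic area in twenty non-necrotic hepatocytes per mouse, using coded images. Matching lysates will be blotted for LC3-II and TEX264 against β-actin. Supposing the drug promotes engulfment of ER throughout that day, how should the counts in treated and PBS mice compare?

The fast deserves a look first, because starvation itself induces autophagy in liver, including engulfment of ER. However, both groups fast equally and then have food for 21 h. Autophagosomes turn over in roughly tens of minutes, so those formed during the fast will be long gone at harvest.

What may not cancel is the refeeding. PBS mice will eat eagerly, suppressing autophagy and filling their hepatocytes with glycogen, while injured mice may eat less. Glycogen also enlarges the cytoplasmic area you divide by. Both effects would tend to widen the gap you expect, so they affect how much of it you can credit directly to the drug without threatening its direction. Recording food intake and noting glycogen in the micrographs will show whether a pair-fed follow-up is worthwhile.

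The other consideration is that a count reflects both formation and clearance. To hide increased engulfment, acetaminophen would have to speed clearance by about as much as it speeds formation. There is little reason to expect that in stressed hepatocytes, and any slowing of clearance would raise the count further.

On your supposition, treated mice should have more ER-containing autophagosomes per cytoplasmic area than the refed PBS mice, whose counts should be low, with many cell profiles showing none. The increase will probably be clearest in surviving cells bordering the centrilobular necrosis, so sample comparable lobular positions in both groups. LC3-II will probably rise too. TEX264 may fall as it is degraded with its cargo, although new synthesis could offset that, so an unchanged band would not contradict the counts.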